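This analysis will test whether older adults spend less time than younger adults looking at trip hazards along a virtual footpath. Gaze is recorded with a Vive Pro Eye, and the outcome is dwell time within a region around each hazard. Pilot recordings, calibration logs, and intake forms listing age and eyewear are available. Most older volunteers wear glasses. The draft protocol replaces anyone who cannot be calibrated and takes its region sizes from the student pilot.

Glasses are concentrated in the older group, so both exclusions and tracking error could masquerade as age effects. Frames can press the lower rubber flaps over the infrared illuminators without spoiling the view. Automatic replacement would therefore discard trackable older adults.

Exclusion will require a documented refit. Operators will warm the headset, check for fog, fold the flaps down away from the lenses, and verify their position once the headset is over the glasses. Failed calibration will prompt removal, inspection, and another attempt, followed by the participant's own contacts if available. Because support for these precautions is informal, we will report remaining failures by age and eyewear.

Successful calibration still leaves glasses wearers with poorer data. We will present head-fixed targets spanning hazard positions and depths, discard each target's first half second, and analyze the next second. For each eye, accuracy will be the mean angle between gaze and eye-to-target vectors, and precision will be its standard deviation. Hazard regions will be sized from pilot data that include glasses wearers before ages are compared.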